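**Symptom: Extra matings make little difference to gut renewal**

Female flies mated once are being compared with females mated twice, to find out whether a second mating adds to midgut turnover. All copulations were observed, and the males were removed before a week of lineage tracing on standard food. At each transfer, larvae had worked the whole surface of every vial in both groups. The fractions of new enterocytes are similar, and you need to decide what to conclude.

**Likely explanation:** The second mating may add little renewal over this period.

**What to consider:** Similar values deserve suspicion when the controls are virgins. Their food can become coated with microbial slime, apparently because it has no larvae to disturb it, and the stressed controls then renew their guts faster. That situation calls for inspection and, if film is present, stronger preservation for both groups. Here every female has mated and larvae churn the food in both groups. That imbalance is absent, so keep the recipe and read the comparison normally.

**Action:** Obtain one mean replacement fraction per vial. Calculate the ratio of twice-mated to once-mated females from those means, with its confidence interval, and compare the interval with the smallest change you consider biologically important. If it excludes that change, report that remating had no appreciable effect within the week. If it is too broad to decide, plan a repeat with more vials. Limit the conclusion to the second mating, since this design does not measure the effect of the first.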